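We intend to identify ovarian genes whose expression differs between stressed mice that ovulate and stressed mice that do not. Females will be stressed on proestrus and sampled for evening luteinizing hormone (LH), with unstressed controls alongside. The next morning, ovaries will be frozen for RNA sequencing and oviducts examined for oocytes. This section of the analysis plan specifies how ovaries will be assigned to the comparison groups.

Group assignment will depend on opening the whole oviduct whenever its ampulla is unswollen or empty. Flat LH with empty ampullae usually means that no oocytes are present, but an occasional stressed mouse has them lower down. Ampullary inspection alone would put her postovulatory ovaries in the group meant not to have ovulated, distorting the expression comparison. Because the evidence is limited to a few mice of one strain and stress protocol, we will record occurrence in each of our cohorts.

Tissue will be taken about 16 to 17 hours after the expected LH peak, with controls checked for cumulus-enclosed oocytes in swollen ampullae. Oocyte number, location and oviduct damage will be logged, and surge status will be a separate variable.

Mice with oocytes beyond the ampulla will be described separately, with timing unconfirmed. They may have ovulated early or transported oocytes faster, so their ovaries cannot be assumed to be at the usual postovulatory stage. The primary contrast will compare mice with ampullary oocytes against mice with both oviducts empty throughout, labeled "no ovulation detected by collection".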